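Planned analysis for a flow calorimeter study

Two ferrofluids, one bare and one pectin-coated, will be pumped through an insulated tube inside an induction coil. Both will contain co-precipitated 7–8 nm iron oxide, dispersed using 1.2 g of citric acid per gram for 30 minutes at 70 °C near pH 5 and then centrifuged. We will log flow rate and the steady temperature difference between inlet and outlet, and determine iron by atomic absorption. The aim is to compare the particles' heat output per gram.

Power will be calculated as mass flow rate × specific heat × blank-corrected temperature rise. It will be divided by magnetic oxide mass, because this preparation often leaves only around half the iron in magnetic particles. Atomic absorption also counts the remainder, so it would understate performance, and by an amount that varies with formulation.

A measured aliquot of each centrifuged fluid will be frozen at 250 K and swept to 5.5 T in a magnetometer. After correction for water's diamagnetism, a straight-line fit to the high-field region will supply the zero-field intercept, m₀. Magnetic oxide concentration will be c = m₀/(σ × aliquot volume), and specific loss power will be power/(c × fluid volume within the field).

We will adopt a core magnetization σ of 50 A·m²/kg and publish it, since both results are proportional to this assumption. As a check, 70% of c will be compared with the atomic absorption value. A deficit persisting at the smallest credible σ will show that the mass basis matters.

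The two formulations will be compared using each one's own magnetic mass.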